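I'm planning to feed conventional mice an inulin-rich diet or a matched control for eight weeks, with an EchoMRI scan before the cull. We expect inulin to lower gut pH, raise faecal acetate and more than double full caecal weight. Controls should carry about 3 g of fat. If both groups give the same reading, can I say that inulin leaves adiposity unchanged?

Your fat value will be inferred from everything in the animal, while the diet alters more than fat. When a second contributor shares a readout, its share is added to the quantity you wanted. Infrared estimates of hydrogen bonding suffer this way: in certain amides, oxidation depletes the same band that bonding does, so bonding looks greater than it is.

The candidate in your mice is the extra caecal material. If some registers as fat, it could cover a real loss, so matching scans wouldn't establish your claim.

EchoMRI does score the enlarged caecum of germ-free mice inconsistently as fat. Correcting body weight doesn't undo that, and rescanning without the caecum drives conventional readings upward. For inulin I can only suspect the same, so let dissected depots decide. Have someone remove the caeca, then weigh interscapular brown, inguinal and visceral fat blind, using fixed boundaries. Compare those weights, and check whether inulin-fed mice scan higher or more erratically for a given depot total.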